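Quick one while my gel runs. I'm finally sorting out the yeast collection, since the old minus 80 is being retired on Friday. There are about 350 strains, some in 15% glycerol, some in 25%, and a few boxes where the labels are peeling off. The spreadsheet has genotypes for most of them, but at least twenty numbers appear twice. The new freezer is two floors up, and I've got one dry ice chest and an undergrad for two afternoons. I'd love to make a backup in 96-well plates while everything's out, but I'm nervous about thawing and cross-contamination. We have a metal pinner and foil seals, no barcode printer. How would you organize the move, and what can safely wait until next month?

Move everything frozen this week and leave the 96-well backup until next month. Making it now risks thawing the stocks and copying your numbering errors into the plates. Both 15% and 25% glycerol are fine as they are.

Before starting, confirm that the new freezer is holding temperature and your racks fit. On the first afternoon, move the boxes, keeping every tube in its position. With 350 strains you may have only five or so, and about 10 kg of dry ice should cover it. Keep the chest vented and don't ride in the elevator with it. Photograph the peeling labels in place and secure those boxes before they travel.

Use the second afternoon for labels and inventory, with one box at a time bedded in dry ice. You handle tubes while the undergrad records box, position and everything written on them. Ordinary labels won't stick to frosted plastic, so wipe each tube and use labels rated for already frozen surfaces, or put it in a small labeled bag. Give duplicate numbers an A or B suffix and discard nothing. If time runs short, do the peeling labels first, since that information can't be recovered.

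Next month, resolve the duplicates using notebooks, marker plates and PCR. Then scrape each frozen stock onto agar without thawing it, keeping selection for plasmids and using about 23°C for temperature-sensitive strains. Grow them in 96-well plates, add glycerol to 15%, and freeze two copies, ideally with one in another freezer. Leave a different pattern of empty wells in each plate layout to reveal contamination and mix-ups.

When you use the plates, peel the foil while they are still frozen, since droplets on the seal are a major source of cross-contamination. Clean the pinner in bleach, water and ethanol, flame and cool it between plates, and reseal with fresh foil.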